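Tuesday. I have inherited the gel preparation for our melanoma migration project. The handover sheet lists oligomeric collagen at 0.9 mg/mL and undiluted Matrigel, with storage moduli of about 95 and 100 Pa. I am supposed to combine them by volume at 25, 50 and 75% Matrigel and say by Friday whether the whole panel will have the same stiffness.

My first instinct is to average the moduli, but that requires stiffness to be proportional to concentration. Collagen is much more sensitive than that, losing three quarters or more of its modulus when halved. I will be taking it down to 0.68, 0.45 and 0.23 mg/mL, and diluting the Matrigel too.

If both scale with concentration squared, my midpoint is 95 × 0.5² + 100 × 0.5², or roughly 50 Pa. That is only an unvalidated sketch. Pore filling might help a little, but shorter, disconnected fibrils would work against it.

So I expect 25% to hold, although the same arithmetic predicts some loss there, and 50% and 75% to come out below both stocks. The pattern is not well replicated, which means I need my own numbers.

I'll book triplicates of everything with one Matrigel lot, allowing 30 minutes on the plate at 37 °C before reading at 1 Hz and 1% strain. If the middle sags, I'll hold final collagen steady with stronger stock and measure again, watching for stiffening.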